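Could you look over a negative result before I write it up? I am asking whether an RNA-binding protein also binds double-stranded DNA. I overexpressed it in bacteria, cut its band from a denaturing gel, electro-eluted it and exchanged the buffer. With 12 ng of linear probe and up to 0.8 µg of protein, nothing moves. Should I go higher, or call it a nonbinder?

First repeat the series with RNase-pretreated protein beside a mock-treated sample from the same tube. Even your harsh purification can leave bacterial RNA with the protein, hiding its affinity for DNA. Loading more would add more of that RNA too.

Begin with RNase A at 0.5 units and T1 at 20 units for every 500 ng, allowing 30 minutes at 37°C before the probe goes in.

Next, make sure the cleanup worked. Spin the sample and check that your protein is still in solution. Look for leftover RNA on agarose, remove the digested fragments, and aim for an A260/280 of roughly 0.5–0.7. Should RNA linger or the protein drop out, try an anion exchanger, or wash column-bound protein with 4–8 M urea and refold it. Neither is proven to restore DNA binding, so assay again afterward.

Leave lanes for bare probe, probe plus RNase at each carryover level, and each protein sample by itself. These expose shifts caused by the enzyme and bands from host DNA. If soluble, RNA-free protein still does nothing, report no detectable binding under these conditions, remembering that misfolding remains possible.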